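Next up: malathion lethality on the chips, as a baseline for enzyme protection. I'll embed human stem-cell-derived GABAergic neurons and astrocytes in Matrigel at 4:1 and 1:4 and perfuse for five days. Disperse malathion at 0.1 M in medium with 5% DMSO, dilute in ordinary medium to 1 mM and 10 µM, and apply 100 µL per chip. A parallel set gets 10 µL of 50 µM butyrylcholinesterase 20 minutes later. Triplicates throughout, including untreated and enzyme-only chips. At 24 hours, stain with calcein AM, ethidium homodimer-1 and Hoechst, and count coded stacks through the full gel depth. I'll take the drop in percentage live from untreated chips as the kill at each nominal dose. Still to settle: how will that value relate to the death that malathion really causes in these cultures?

The obvious reading is that the drop in percentage live tracks the cells malathion has killed by 24 hours. Untreated chips supply background death, the gel holds dead cells in place, and coded, full-depth counts avoid favouring the most exposed layer.

What could undo it is that calcein AM needs intracellular esterases, and organophosphates inhibit esterases. Could living cells go dark and be scored as killed? That would take near-complete loss of hydrolysis, because I am counting cells and a somewhat dimmer one still counts as live. Malathion itself is a weak inhibitor until oxidised to malaoxon, which neural cultures should do poorly, and several different esterases cleave the dye. Ethidium entry and Hoechst staining need no esterase either, so an inhibited survivor would show an intact, ethidium-negative nucleus, distinguishable from a dead cell.

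The solvent is too dilute to add appreciable death, at 0.05% DMSO in the top dose. Malathion at 1 mM exceeds its water solubility of roughly 0.4 mM, but I am already reporting doses as nominal.

The obvious reading holds: the drop should be a fair estimate of real 24-hour kill at each nominal dose, comparing each cell ratio with its own untreated chips. Dividing by untreated viability gives the fraction of otherwise surviving cells killed, so a fall from 90% to 60% would be 30 points, or one third. That is my baseline for enzyme protection.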